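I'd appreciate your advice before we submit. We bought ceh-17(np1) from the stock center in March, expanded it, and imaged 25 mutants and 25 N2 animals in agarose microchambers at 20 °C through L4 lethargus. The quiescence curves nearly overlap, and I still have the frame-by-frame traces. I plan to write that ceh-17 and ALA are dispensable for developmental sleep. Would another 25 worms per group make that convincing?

Spend that effort on crosses. Your stock also carries fln-2(ot611), and something in its background, possibly that allele, hides a quiescence deficit. Extra worms would share the same bias.

1. Check fln-2 by sequencing or allele-specific PCR in the mutant, your N2 and the males you will use.
2. Backcross to verified N2, recovering np1 homozygotes free of the X-linked ot611 allele.
3. Image that line, the purchased stock and N2 under identical conditions. Expect the outcrossed animals to have less quiescence, with shorter sleep bouts and longer motion bouts, but unchanged lethargus length.
4. Plot each sleep bout's length against that of the motion bout just before it. Test the interaction of genotype and motion duration, with worm as a random effect. The normal increase is impaired in both mutant backgrounds, so start with your existing traces.

Meanwhile, write only that the tested stock had similar total quiescence. Use rescue to tie any deficit to ceh-17. A claim about ALA needs cell-specific manipulation, since the gene is also expressed in SIA neurons.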